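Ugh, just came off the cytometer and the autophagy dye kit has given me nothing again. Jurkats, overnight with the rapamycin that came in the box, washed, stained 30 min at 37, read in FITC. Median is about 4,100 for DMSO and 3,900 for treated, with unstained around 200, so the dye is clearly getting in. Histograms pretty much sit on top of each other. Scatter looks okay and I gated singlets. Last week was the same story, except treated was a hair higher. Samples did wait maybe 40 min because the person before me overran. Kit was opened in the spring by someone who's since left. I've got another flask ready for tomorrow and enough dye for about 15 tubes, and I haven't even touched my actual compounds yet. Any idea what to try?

My best bet is that rapamycin alone gives too small a signal. It's a weak inducer, and autophagosomes are cleared as they form, so these dyes often barely shift without a lysosomal block. The next suspects are degraded rapamycin, crowded cells with high basal autophagy, and ageing dye. The wait may have cost some signal, but probably doesn't explain two flat runs.

I'd spend five tubes tomorrow on controls and hold your compounds back. Put the cells in fresh medium at about 0.3 to 0.5 million per ml, match the DMSO, and set up these conditions:

1. Use DMSO alone as your baseline.
2. Give chloroquine alone overnight at about 20 µM, checking the box first, as many kits include it.
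3. Give rapamycin alone overnight at 500 nM, from fresh or borrowed stock.
4. Combine that rapamycin with chloroquine, which should give the biggest shift.
5. Combine the kit rapamycin with chloroquine to compare stocks.

If you need a same-day answer, use 50 µM chloroquine for four hours, with 250 nM Torin 1 as the inducer if you can borrow some.

Dilute the dye just before use, stain equal cell numbers in the dark, and start only when you're sure of the cytometer slot. Gate out dead cells, ideally with a far-red viability dye.

If chloroquine clearly raises the median, the dye is responding. A further rise with rapamycin gives you your positive control, and if only the fresh stock does that, bin the old one. If neither adds anything, switch to Torin 1. If even chloroquine is flat, suspect the dye, since brightness above unstained only shows uptake. In that case, move to an LC3-II blot with and without chloroquine.

Freeze a spare pellet from each condition so you can blot for LC3 and phospho-S6 without repeating anything. Your compounds will also need testing with and without chloroquine, so the remaining ten tubes cover just one run of three compounds plus controls.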